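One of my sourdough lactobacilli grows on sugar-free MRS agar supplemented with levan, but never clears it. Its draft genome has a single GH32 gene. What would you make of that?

My best bet is that it's growing on something other than levan. Sugar-free MRS supports some growth through its peptone and extracts, and levan can carry free sugars. A lone GH32 in a lactobacillus is often an intracellular enzyme for sucrose or short fructans.

Check the gene for a signal peptide and cell-wall anchor. Their absence, especially beside a sucrose transporter, fits that reading. Their presence suggests a surface fructanase, which could feed the cells without making a halo. Partial endo-cleavage of high-molecular-weight levan can also turn agar cloudier. Acid may cloud MRS too, so check any turbid halo for oligosaccharides by TLC of a melted plug beside distant agar.

To settle it, compare OD and pH over 48 hours in sugar-free MRS broth alone, with 0.5% ethanol-precipitated levan, and with glucose. Run the spent levan medium on TLC beside an uninoculated control. Extra growth and acid with polymer loss means real degradation. Otherwise, try sucrose and short fructooligosaccharides as the likelier substrates.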